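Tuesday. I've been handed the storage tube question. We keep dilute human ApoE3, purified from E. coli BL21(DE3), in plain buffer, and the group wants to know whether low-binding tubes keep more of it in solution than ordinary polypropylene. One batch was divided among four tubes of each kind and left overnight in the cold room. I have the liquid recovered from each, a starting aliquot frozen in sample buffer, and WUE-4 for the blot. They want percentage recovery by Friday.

Can I treat intensity as amount with this antibody? WUE-4 gives less signal from sialylated ApoE, even on a denaturing blot. That matters when samples differ in sialylation, as liver cell medium and lysate can, or treated and untreated hepatocytes. For those I would need neuraminidase and mock digests.

But this batch was made in BL21(DE3), which doesn't put sialylated glycans on ApoE, and nothing in a tube of buffer will add them. The enzyme would have nothing to remove. Ordinary densitometry will do, and my main concern is keeping the signal proportional to the load.

1. I'll make a twofold dilution series of the starting aliquot, covering everything from a little above full recovery down to substantial loss.
2. I'll mix equal volumes of the recovered liquids with reducing sample buffer and heat them identically. I must load by volume, because equalizing protein would erase the loss I'm trying to measure. Using one kind of tube for this step will keep handling losses comparable.
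3. I'll put all eight samples and the standards on one gel, alternating tube types so that uneven transfer can't favor either.
4. I'll transfer, probe with WUE-4 and choose an unsaturated exposure. Anything outside the linear part of the standards gets rerun at another load.
5. I'll subtract local background and read each amount from the curve, accounting for dilution in sample buffer.
6. For each tube, I'll calculate recovery as 100 × final concentration / starting concentration, after checking that the volumes haven't changed.

Then I'll plot the individual tubes and give the difference between the means with its confidence interval. The tube is my replicate, so repeat lanes won't increase the count. If the ordinary tubes give weaker bands, I'll report that less ApoE stayed in solution and recommend switching.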